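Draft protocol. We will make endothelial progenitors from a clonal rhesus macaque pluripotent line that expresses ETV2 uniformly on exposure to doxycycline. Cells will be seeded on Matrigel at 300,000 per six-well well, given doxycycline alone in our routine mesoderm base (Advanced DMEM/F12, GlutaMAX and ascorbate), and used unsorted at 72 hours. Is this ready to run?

Comments. Patchy transgene expression is the obvious fear, but this clone responds uniformly. I am less easy about conditions inherited from a procedure that drives cells by another route. A medium brings along ingredients chosen for its old job, and these can work against the new one.

Here the base brings insulin, which lowers purity when human cells are induced with ETV2 alone. They reach only about 30% CD31+CD144+ in this medium, perhaps partly because unconverted cells persist. I suspect that your preparation would also be mostly the wrong cells, though macaque needs checking.

Human cells exceed 95% when induced near confluence in plain, insulin-free DMEM/F12, so pilot that first.

1. Seed 1, 2 and 3 million cells per well, expecting no net growth.
2. After 24 hours, confirm near confluence and rinse.
3. Give plain DMEM/F12 with 1 µg/mL doxycycline daily, keeping matched wells in your original base.
4. At 72 hours, compare purity and viable yield before choosing the medium.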